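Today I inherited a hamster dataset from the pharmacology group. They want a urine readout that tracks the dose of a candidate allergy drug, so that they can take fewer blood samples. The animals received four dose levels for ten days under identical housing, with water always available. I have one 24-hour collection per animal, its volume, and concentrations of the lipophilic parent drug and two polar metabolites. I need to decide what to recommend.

My habit would be to multiply by volume and use daily output, but that assumes dilution is driving the scatter. Identical housing and a whole day's pooling may have left very little of it. Meanwhile, a few drops stranded in a funnel matter in a small collection, and multiplication does nothing about differences in absorption, metabolism or extraction.

In rats, the conversion can hurt most analytes and barely help even the polar ones. Support for that is slim, and these are hamsters, so I need to check directly. I am most doubtful about converting the parent drug.

I will first see whether volume moves with dose, since the product would then carry a different signal. For detected results, I will remove group means from log concentration and log volume, then regress the former on the latter. Only a slope more negative than −0.5 means less log-scale scatter. Next I will compare R² for both readouts in the same hamsters, bootstrapping within doses, and look for flattening at the top. My recommendation will be concentration wherever output fails to show a clear advantage.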